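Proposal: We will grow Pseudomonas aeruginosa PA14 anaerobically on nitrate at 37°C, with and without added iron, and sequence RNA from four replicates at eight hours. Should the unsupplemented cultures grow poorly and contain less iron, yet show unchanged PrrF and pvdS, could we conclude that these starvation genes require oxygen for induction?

Review: Your treatment withdraws something the cells may need in order to react to it. When a shortage cuts the energy supply, even an intact regulatory system can stay silent. Nitrate respiration uses a great deal of iron, which is probably why omission can nearly arrest growth while barely inducing PrrF or pvdS. You could therefore declare inducible genes uninducible. Poor growth and low cellular iron would not establish that any starvation response was under way.

Adding the Fe(II)-binding protein calprotectin to replete medium can permit growth and strongly induce both genes without oxygen. Results differ between laboratories, so test this before sequencing. In medium with 5 µM Fe(II) and 1 mM calcium, which tight binding requires, compare 0, 10 and 20 µM calprotectin alongside your omission arm. Adopt the lowest dose that raises PrrF while viable counts still climb.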